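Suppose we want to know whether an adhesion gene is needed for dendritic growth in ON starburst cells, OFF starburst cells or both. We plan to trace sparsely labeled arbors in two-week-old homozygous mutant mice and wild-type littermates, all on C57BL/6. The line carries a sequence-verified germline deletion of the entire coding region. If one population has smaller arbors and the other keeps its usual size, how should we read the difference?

Write the mean arbor area of a cell type as A(f), where f is the fraction of gene function remaining. Wild types supply A(1), and mutants supply A(f). The measured fractional loss is therefore 1 − A(f)/A(1), whereas necessity concerns 1 − A(0)/A(1).

These quantities can differ if f exceeds zero. That is the probable explanation for Sema6a in mouse retina, where the LacZ gene trap leaves OFF starburst arbors looking normal although deletion nearly halves their area. A cell type spared by an insertion therefore needs testing with a deletion.

Here the whole coding region is already absent from every cell. Thus f = 0, and the two expressions are identical. The controls also share the mutants' age and background. Making another allele would remove no further function.

Average the areas within each mouse, calculate 1 − (mutant mean / wild-type mean) for each population, and attach confidence intervals. If one shows a clear loss and the other's interval excludes a meaningful loss, report a selective requirement for arbor area at two weeks.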